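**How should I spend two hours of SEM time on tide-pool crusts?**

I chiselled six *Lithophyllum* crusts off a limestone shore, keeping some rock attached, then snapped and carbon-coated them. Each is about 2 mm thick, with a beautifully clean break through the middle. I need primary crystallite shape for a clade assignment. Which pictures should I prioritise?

**Accepted answer:** Go straight to the cells touching the limestone. That is the hypothallus, where rhomboidal plates show best. If it is crushed, use the secondary hypothallus overgrowing an old conceptacle. Shoot face-on views of the outermost wall layer at several junctions between filaments.

Your clean middle is mostly perithallus, whose crystallites can pass for granules and suggest the wrong clade. The epithallus is usually no better.

The basis for this is modest and not every lab sees it, so compare base and middle yourself, ideally on a crust with a DNA identification.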